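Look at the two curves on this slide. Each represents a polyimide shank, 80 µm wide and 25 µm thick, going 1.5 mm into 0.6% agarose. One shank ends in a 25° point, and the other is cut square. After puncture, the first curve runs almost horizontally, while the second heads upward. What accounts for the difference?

Most of you would fit a friction coefficient. But these shafts match, so consider the tips. A fine point slices a straight crack at roughly constant force. A square end can produce cone-shaped cracks and squash the gel beneath it, making the curve tens of times steeper. Rubbing can also raise force severalfold, so slope alone cannot decide. Film the insertion with DiI to reveal the crack, then pull back and measure the resistance, which signals friction or adhesion. Different labs get different results, so test this in your own gel.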